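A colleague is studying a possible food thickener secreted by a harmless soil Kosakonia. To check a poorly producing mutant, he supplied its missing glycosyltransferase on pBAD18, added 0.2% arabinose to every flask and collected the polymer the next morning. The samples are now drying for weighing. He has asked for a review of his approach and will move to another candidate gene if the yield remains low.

Inducing everything is the usual first choice, but excess enzyme can keep yields at mutant levels even when promoter leakage alone would restore them. He should repeat with mutant and parent, each carrying gene or empty vector, in glucose-free medium with and without arabinose, comparing polymer per cell at matched growth phase. Reproducible uninduced recovery confirms the gene. If the induced construct impairs the parent's yield or growth, induced failure cannot exclude it. This behavior is sparsely documented, so he needs both conditions to see whether it applies.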